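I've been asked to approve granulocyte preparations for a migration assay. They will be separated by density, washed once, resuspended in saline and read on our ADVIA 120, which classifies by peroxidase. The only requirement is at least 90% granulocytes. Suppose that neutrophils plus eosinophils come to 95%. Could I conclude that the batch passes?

I'd be identifying handled cells by a signal that handling can weaken, and faint cells get overlooked. In mouse brain, some protein deposits in dying cells lack their usual stain, for unknown reasons, so requiring it undercounts death.

Here, isolation releases myeloperoxidase and sends some neutrophils into the monocyte gate. That would matter if I needed the exact composition, or were rejecting a batch. But the drift only takes cells out of the granulocyte count, and mine would have cleared the minimum despite it. Restoring them could only raise the purity. So at 95% I'll pass the batch, record that it meets the requirement, and dilute it using the baso-channel total as usual.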